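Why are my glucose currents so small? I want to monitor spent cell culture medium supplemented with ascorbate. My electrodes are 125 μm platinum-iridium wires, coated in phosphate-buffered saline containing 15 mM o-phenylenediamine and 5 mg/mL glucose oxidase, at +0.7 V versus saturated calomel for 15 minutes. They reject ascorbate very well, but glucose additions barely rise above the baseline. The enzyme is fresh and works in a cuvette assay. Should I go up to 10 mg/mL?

Change the monomer first, and take it to 300 mM, close to its solubility limit. That is likely to matter far more than extra enzyme. This polymer seals itself even from dilute solution, so your excellent rejection says nothing about how much active oxidase was caught. Baths as weak as yours can give tens of times less glucose signal, and more enzyme per monomer does not mean more enzyme in the film. Precipitating polymer may carry enzyme down in concentrated baths, though that explanation is unproven.

Keep your potential and time. Once you are at 300 mM, try 1 mg/mL enzyme, as the fivefold saving is unlikely to hurt sensitivity. Next try distilled water with no salt. Expect slower sealing, but possibly a few times less ascorbate interference. Potassium chloride is a poorer substitute because it can cost about half the sensitivity. If you want less monomer later, reduce it gradually against 300 mM controls, since nobody has pinned down the minimum.

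Make several wires per condition and do the following.

1. Add glucose until the response nears its plateau, then fit current density with J = Jmax/(1 + KM/[glucose]). Take Jmax/KM as the sensitivity. Poor loading tends to lower Jmax, while obstructed access raises KM.
2. Calibrate the same wires with hydrogen peroxide. The glucose slope should be around 2% of the peroxide slope. If both are weak, investigate detection.
3. Measure 1 mM ascorbate before and after coating. The coated current should be 0.1–0.3% of the bare current. Check lower levels too, as nonlinearity can change which film looks best.
4. Pick whichever recipe gives the least ascorbate current per unit of glucose current at your medium's concentrations.

Include your present recipe, because published experience is mixed and the trend may reverse, particularly in flow injection. Check drift over your culture period as well.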